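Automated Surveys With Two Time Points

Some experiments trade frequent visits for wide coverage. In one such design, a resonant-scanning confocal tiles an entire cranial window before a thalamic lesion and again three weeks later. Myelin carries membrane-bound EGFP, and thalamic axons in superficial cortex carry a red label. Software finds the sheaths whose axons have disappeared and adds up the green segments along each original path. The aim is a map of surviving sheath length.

Collect both mosaics by two-photon imaging, exciting EGFP at 920 nm, and tune detection on sheaths already deprived of axons. Their bright segments can remain joined by faint membrane that confocal scanning misses, so the software's totals would probably inflate loss. Review breaks in single planes, count dim connections, and discount only lost ends and blank stretches beyond about 1.5 µm. Map final length as a percentage of initial length. Because this error has not been quantified, scan a few tiles containing affected and healthy sheaths both ways in one session.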